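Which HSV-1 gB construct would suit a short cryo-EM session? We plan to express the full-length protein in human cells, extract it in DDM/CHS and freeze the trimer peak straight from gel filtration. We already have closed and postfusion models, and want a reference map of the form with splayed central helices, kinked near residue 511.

Best answer: Aggregation is the usual fear, but taking a fresh trimer peak deals with that.

The standard choice, H516P, invites a different question, because altering a residue can remove something you meant to keep. Replacing one cysteine in bacterially made AMPK, for example, also removes a phosphorylation that supports the enzyme's drug response. In gB, the proline eliminates the closed state along with the postfusion one, probably because both require straight helices.

For that to hurt you, your target would have to require them too. Yours is the kinked, primed state, which is exactly what H516P yields. Put H516P into residues 31–904, behind a signal peptide and affinity tag, extract at pH 8, and collect and refine as usual.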